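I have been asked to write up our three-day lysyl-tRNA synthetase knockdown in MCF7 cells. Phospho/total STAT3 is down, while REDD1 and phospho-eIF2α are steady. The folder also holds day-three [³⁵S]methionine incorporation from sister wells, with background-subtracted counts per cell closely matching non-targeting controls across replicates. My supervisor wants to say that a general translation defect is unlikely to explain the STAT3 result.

Would I trust that sentence on the blots alone? No, because after days without a synthetase those markers can stay steady while most protein synthesis disappears. But I have incorporation data for this very target, taken when the phenotype appears, and the rate is normal. That leaves no deficit to mimic with three days of cycloheximide. I will write the sentence as proposed, cite the labeling as its support, and show phosphorylated and total STAT3 as usual. How the knockdown affects STAT3 remains an open question.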